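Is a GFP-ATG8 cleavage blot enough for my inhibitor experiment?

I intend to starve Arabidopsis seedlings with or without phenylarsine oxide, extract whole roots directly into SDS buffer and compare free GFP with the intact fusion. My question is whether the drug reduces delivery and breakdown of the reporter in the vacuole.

Yes. Extra work is needed when someone infers failed recruitment from lost puncta, because in starved Arabidopsis roots this drug leaves tagged early autophagy proteins looking cytosolic while a portion still pellets with membranes. You are asking about vacuolar turnover, and that answer holds wherever those proteins sit, so fractionation is unnecessary.

Include fed and solvent controls, use independent replicates and keep exposures unsaturated. Calculate free GFP as a fraction of free GFP plus intact fusion in each lane, and go ahead with your total extracts.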